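If you reprogram cells for a living, you might expect a medium that turns fibroblasts into dopamine neurons to serve for glial progenitors too. It gives very few. Change the base and drop the chemical cocktail, and the glia do about ten times better, possibly because they start closer to being neurons.

Now consider neuroscientists asking whether recorded or simulated cells show a clearer doughnut-shaped activity pattern. Analyse only the most active moments, and the recordings win. Choose moments at random, and simulations without rhythms win. In both fields, identical treatment seems fair, but it rewards whichever competitor it happens to suit.

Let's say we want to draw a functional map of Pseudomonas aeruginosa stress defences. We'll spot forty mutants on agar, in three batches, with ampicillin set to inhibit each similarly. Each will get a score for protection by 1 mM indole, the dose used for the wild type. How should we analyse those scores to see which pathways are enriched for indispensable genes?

Before choosing statistics, look at what goes into them. The mutants are our competitors, and the indole dose is our medium or sampling rule. Strains whose best dose has moved will score too low. Worse, related mutants may move together. Efflux mutants can need less indole, so efflux could emerge as an indispensable pathway even though its mutants can still be protected.

A mutation can change the concentration at which indole works, so the analysis needs a curve for each strain. Use 0, 0.1, 0.25, 0.5 and 1 mM in separate enclosures, with and without ampicillin, extending flat curves to 0.05 and a tolerated 2 mM. Score protection as log survival minus log survival without indole. Then classify curves as unchanged, shifted, lowered or flat, and count a gene as required only when its curve is flat and complementation restores it.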